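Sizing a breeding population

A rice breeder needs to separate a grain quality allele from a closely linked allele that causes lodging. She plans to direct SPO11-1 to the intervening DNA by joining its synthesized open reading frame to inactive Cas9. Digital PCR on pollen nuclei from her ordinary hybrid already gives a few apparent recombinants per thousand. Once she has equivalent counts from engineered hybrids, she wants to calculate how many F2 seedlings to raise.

Build the fusion from genomic SPO11-1, introns included, and establish that it restores fertility to homozygous spo11-1 mutants, using dCas9 alone as the negative control. A cDNA version can fail under the very promoter that supports the genomic version, so it should not be counted on for extra crossovers. Confirm intact protein in anthers, since released SPO11-1 could also rescue.

Population size depends on the true recombinant frequency, and over short distances about half the pollen calls may be spurious. Assay the engineered hybrid, the ordinary hybrid and a mixture of both parents' pollen together. Every recombinant in the mixture is an artifact. Subtract its rate from each hybrid's rate to obtain r.

Each F2 plant represents two meioses, and only half of recombinant gametes carry the desired combination. A 95% chance of recovering one therefore requires about 3/r plants. An uncorrected rate could leave the nursery half the necessary size.

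Evidence for stimulation is limited, and laboratories disagree. Budget on the ordinary hybrid's corrected rate until an increase repeats in your own heterozygous progeny.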